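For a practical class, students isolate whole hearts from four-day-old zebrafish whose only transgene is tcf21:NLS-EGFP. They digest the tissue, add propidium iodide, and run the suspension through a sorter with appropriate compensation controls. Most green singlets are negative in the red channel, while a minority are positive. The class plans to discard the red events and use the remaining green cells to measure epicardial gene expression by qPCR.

**Question 1. When can rejecting red events distort an epicardial sample?**

It does so when healthy epicardial cells in one region carry red signal. In larvae that also have myl7:mCherry-CAAX, some ventricular epicardial cells are dimly red at this age. Removing them reduces ventricular representation and probably inflates the outflow tract contribution, by an uncertain amount. With those fish, one would map the cells by microscopy and save them if the ventricle mattered.

**Question 2. What does red mean in the class's experiment?**

These fish have no myocardial reporter. The red signal comes from propidium iodide, which enters cells with damaged membranes. A green and red singlet is therefore a dead or damaged tcf21-positive cell, and weak mCherry cannot be involved.

**Question 3. Which cells should the class collect?**

They should collect green, dye-negative singlets, just as they intended, using their controls to position the cutoff. Including the red cells would risk adding degraded RNA. Routine dead-cell exclusion is correct here, and it requires no extra imaging of intact hearts.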